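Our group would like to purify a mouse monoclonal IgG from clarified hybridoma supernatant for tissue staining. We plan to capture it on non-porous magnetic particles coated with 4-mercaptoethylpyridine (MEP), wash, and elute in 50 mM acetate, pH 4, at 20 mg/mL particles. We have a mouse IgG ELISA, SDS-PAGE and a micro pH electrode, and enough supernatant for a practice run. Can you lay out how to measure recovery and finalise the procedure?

Use the practice run to compare two acetate strengths. Concentrated magnetic MEP particles can hold on to most of their antibody in 50 mM acetate. That happens with rabbit serum antibody, for which 0.5 M releases far more at lower purity. Results vary by laboratory and the benefit is unproven for monoclonals, so let your own antibody decide.

1. Make 100 mL of 0.5 M acetate from 8 mL of 1 M sodium acetate, 42 mL of 1 M acetic acid and water, adjusting to pH 4 before making up the volume. Have your 50 mM buffer ready at the same pH.
2. Load and wash one batch of particles as planned. Keep samples of the feed, the depleted supernatant and the wash, and note their volumes.
3. Assay these by ELISA. Bound IgG is the amount in the feed minus the amounts in the supernatant and wash.
4. Dispense equal aliquots of well-mixed, loaded particles, such as 10 mg each, and remove the liquid on the magnet.
5. Add 0.5 mL of one eluent or the other, giving 20 mg/mL. Resuspend fully, shake for ten minutes and collect. Repeat with fresh buffer, keeping the fractions separate.
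6. Read the pH of each eluate, then neutralise it.
7. Measure IgG by ELISA and purity by SDS-PAGE. A total protein reading would count any released albumin as product. For each aliquot, divide the IgG eluted by its share of the bound IgG.

If 50 mM supplies enough, keep your procedure. If it falls short and its eluate is well above pH 4, titrating that slurry back to pH 4 is an option to test. If neither strength performs, dilute the particles further and resuspend them thoroughly. If 0.5 M gives better recovery at a purity that suits your staining, elute the full preparation twice with it at 20 mg/mL.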